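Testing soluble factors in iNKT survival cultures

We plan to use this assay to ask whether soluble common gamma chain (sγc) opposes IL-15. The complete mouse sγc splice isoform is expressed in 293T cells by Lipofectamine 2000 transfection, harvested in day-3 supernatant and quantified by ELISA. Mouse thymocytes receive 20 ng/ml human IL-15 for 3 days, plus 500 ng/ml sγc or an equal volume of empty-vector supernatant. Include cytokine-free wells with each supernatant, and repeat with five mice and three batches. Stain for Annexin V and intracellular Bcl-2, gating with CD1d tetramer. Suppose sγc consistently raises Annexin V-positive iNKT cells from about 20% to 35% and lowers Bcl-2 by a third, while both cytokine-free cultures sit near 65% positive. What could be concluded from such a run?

The empty-vector wells set the scale. IL-15 brings Annexin V-positive iNKT cells down from about 65% to 20%, a rescue of 45 percentage points. With sγc, the rescue is 30 points, so roughly a third of the protection is lost. Bcl-2 is a survival protein maintained by IL-15 signalling, and its fall fits the same interpretation.

The matched supernatant accounts for spent medium, transfection reagent and ordinary 293T products. The cytokine-free wells address whether the sγc preparation simply kills cells. At 65% positive there is still room to see additional death, yet none appears, so the effect depends on IL-15 being present. Consistency across five mice and three batches makes an odd animal or preparation an unlikely explanation.

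Could mouse sγc made in human cells fail to form its active disulfide-linked dimer? The construct encodes the complete splice isoform, including the cysteine-containing tail, and the 293T secretory pathway readily forms disulfide bonds in mouse proteins. More decisively, poor assembly would weaken or hide inhibition, and in this run inhibition is clearly present. If some of the protein counted by ELISA were inactive monomer, the active fraction would just be more potent than the nominal 500 ng/ml suggests. The conclusion would be the same.

Such a run would show that sγc opposes IL-15-supported survival of mouse thymic iNKT cells in culture. At these doses the antagonism is partial, removing about a third of the protection from apoptosis and lowering Bcl-2, with no detectable effect on survival in the absence of added cytokine.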